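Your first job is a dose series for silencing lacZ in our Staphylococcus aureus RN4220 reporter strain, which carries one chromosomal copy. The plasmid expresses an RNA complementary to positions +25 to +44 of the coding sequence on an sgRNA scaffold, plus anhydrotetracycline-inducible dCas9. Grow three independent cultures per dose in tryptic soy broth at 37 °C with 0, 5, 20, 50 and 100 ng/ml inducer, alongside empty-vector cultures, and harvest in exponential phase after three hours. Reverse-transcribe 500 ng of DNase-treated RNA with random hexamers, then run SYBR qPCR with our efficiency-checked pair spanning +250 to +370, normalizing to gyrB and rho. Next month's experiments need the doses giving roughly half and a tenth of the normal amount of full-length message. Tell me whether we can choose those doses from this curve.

We first need to know whether our amplicon stands for full-length message. A guide complementary to the coding sequence pairs with the nontemplate strand, the effective orientation for stopping elongation with dCas9. Blocked polymerases may leave short transcripts ending near the target, but our primers at +250 to +370 lie well downstream and will not count them. Polymerases that escape meet no further dCas9 block, so although we are not measuring intact molecules directly, the relative signal should track them.

Could the guide distort the assay? It can also pair with lacZ RNA, but reverse transcription across our amplicon starts from hexamers further downstream and copies it before reaching the guide site. Antisense cleavage could in principle leave a downstream fragment, but dCas9 does not cut, and nothing here suggests that a stable fragment accumulates. DNase treatment, checked efficiency and two reference genes address the ordinary measurement problems, and a tenfold reduction is only about 3.3 cycles.

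Timing looks reasonable too. Bacterial messages typically turn over within minutes, so RNA made before induction should be long gone at three hours. We need not assume a steady state if next month's cultures use the same conditions and harvest time. Effects of the inducer itself should appear in the empty-vector cultures at matching doses.

What we cannot know beforehand is whether the doses bracket both targets. Leaky dCas9 expression could lower lacZ without inducer, so we should define normal from the empty-vector cultures. The zero dose will then reveal any leak, and if it is already below half, no inducer dose will give us half. That is a possibility the planned curve tests, and it gives us no reason to redesign in advance.

So yes, we can be fairly confident in choosing from this curve wherever it spans the target levels. We will run it as written and read off 50% and 10% relative to empty vector, adding intermediate doses only if a target falls within a steep step.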